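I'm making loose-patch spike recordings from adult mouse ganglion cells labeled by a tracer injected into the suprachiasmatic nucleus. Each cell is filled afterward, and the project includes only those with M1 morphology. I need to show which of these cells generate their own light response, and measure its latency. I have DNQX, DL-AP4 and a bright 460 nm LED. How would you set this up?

Most people would block synaptic transmission and apply long blue steps, and that is the right choice here.

Blockade misleads when you want a census of all melanopsin cell types. Weakly expressing cells probably need synaptic drive before melanopsin affects their spiking, so a census also needs a drug-free comparison of cone-matched, rod-saturating spectra, with a pass on either test accepted. You are including only M1 cells, however, and their large melanopsin currents drive spikes unaided. The spectral comparison tends to miss them and cannot establish an intrinsic response anyway.

1. Dark-adapt for 90 minutes. Find labeled cells with as little excitation light as possible, and let them recover in darkness.
2. Perfuse 80 µM DNQX and 130 µM DL-AP4. Verify that fast synaptic responses to 500 ms flashes are gone, using an unlabeled neighbor if needed.
3. Present ten 10 s steps at 460 nm, spaced 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s.
4. Move a 10 s window from light onset to 15 s beyond offset. Call a cell responsive when peak firing exceeds the 10 s baseline before the step, at p < 0.0025.
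5. Measure latency from light onset to the first sustained rise above baseline, using the same criterion and intensity for every cell.
6. Inspect the raw traces. Spikes that shrink and then stop suggest depolarization block, so retest those cells with dimmer light before calling them negative.
7. Confirm morphology from the fills, and state that your conclusions apply to M1 cells.

Reports differ between labs on how much blockade detects, so check it in your own hands. Nearly all healthy, confirmed M1 cells should respond. If many do not, examine tissue health, prior light exposure and LED calibration.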